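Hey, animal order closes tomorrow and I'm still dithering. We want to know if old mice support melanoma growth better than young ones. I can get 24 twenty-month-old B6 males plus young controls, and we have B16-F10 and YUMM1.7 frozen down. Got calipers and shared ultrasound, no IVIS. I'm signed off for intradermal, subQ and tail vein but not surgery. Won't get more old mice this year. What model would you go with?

I'd put YUMM1.7 intradermally in the flank and order all 24 old males, plus 20 young males aged 8 to 12 weeks from the same source and substrain. Intradermal injection puts the cells in aged dermis, and YUMM1.7 is male-derived with human-relevant Braf, Pten and Cdkn2a alterations. B16-F10 grows fast enough to mask a modest host effect, so I wouldn't split your only cohort between lines.

Allow two weeks to acclimate, and expect to lose a few old mice. Meanwhile, test the cells for mycoplasma and check take in five extra young mice. Start with 100,000 cells in 50 µL PBS, looking for a tight bleb. Old skin is thin, so go slowly with a 30-gauge needle. If your blebs are unreliable, use subQ throughout.

Alternate ages during injection and caliper three times weekly, with growth rate as your primary outcome. You won't need ultrasound. Twenty per group detects a difference of about 0.9 standard deviations. Agree on ulceration endpoints beforehand, since intradermal tumors can ulcerate before reaching the size limit.

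Slower growth in old mice is quite possible: age can slow YUMM1.7 primaries while favoring lung metastasis. Tail vein is better only if lung outgrowth is your real question, but fix every animal's lungs for histology and bank the tumors.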